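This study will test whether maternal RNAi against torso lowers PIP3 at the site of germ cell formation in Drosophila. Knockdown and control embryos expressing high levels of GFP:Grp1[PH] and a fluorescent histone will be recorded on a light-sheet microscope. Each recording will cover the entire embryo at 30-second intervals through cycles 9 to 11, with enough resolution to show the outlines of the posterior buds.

The natural first choice is a pole-to-trunk intensity ratio, but abundant sensor can linger and spread at poles lacking Torso signaling, possibly on other lipids, concealing a decrease. We will therefore segment each bud, divide its raw membrane mean by its raw cytoplasmic mean, and average per embryo. Curves will span the 300 seconds ending at cycle 10 metaphase. Because earlier frames may show no difference, metaphase is the prespecified Mann–Whitney comparison. Evidence for that timing is limited, so a separate pilot will check it with this knockdown and microscope.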